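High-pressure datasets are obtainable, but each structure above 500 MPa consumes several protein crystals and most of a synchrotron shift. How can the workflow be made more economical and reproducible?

The biggest saving usually comes from moving failures offline and merging partial datasets from several crystals per loading. I would organize the work this way:

- Screen stabilizing solutions under a microscope at the target pressure, watching for cracking, dissolution and freezing. Pure water can freeze near 1 GPa at room temperature, and at lower pressure when cold.
- Standardize crystal size, medium and gaskets. With 600 to 800 µm culets, a chamber about 300 to 350 µm wide and 150 to 200 µm deep is a reasonable start.
- Load two or three differently oriented crystals in a wide-aperture cell. Diamond splinters help stop plates from all lying flat.
- Raise pressure in 50 to 100 MPa steps, waiting 5 to 10 minutes each time. Read the ruby before and after collection.
- Take only snapshots on the way up, saving the dose for the pressures that matter.
- If diffraction keeps failing at one pressure, a conformational transition may be leaving mixed conformers that disorder the lattice. Try holding a fresh crystal overnight before your shift, at roughly two-thirds of that pressure as a first guess, then recheck the ruby and climb. This may not suit your protein, so compare one loading with your usual ramp.
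- Use roughly 25 to 35 keV with a CdTe detector if available, translating to fresh regions between wedges.
- Process immediately, merge only isomorphous wedges, and stop once completeness is adequate.

Bring two or three preloaded cells so that one equilibrates while another collects, and log why each crystal fails. If completeness dominates the losses, seek a higher-symmetry form. If pressure damage dominates, try more precipitant or gentle crosslinking, with an untreated control.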